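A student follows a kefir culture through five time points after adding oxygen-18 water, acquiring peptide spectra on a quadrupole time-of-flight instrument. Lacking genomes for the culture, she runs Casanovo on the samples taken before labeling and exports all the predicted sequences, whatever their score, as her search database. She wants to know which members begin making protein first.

Her database includes low-scoring guesses fitted to her own spectra.

**Why does that matter?** Some are same-mass variants of real peptides. They can outscore the true sequences, pass decoy control and misdirect the label.

**Can she remove them afterward?** She can, but their spectra then have no identification. She should keep only predictions above 0.99 before searching, which can free more correct labeled peptides than it excludes.

**Does 0.99 suit her instrument?** That is uncertain. She should search anew at several cutoffs and pick the one giving the most replicated labeled peptides matching plausible kefir organisms.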